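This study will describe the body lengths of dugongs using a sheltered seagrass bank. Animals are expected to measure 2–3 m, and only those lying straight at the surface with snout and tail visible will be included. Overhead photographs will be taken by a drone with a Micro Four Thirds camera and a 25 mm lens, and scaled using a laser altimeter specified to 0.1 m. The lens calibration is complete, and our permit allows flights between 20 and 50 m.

Lengths will be calculated as pixels × pixel pitch × height / focal length, from images taken near 45 m. We will provisionally assume a height error of 0.3–0.4 m, because the specification omits tilt and spurious returns from water. At the lowest permitted height, this would outweigh the benefit of finer detail and roughly double the scatter, without improving mean accuracy. Because the assumption comes from sparse dolphin evidence, we will measure a dugong-sized float during independent hovers at 20, 35 and 45 m, and compare bias and spread before fixing the height.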